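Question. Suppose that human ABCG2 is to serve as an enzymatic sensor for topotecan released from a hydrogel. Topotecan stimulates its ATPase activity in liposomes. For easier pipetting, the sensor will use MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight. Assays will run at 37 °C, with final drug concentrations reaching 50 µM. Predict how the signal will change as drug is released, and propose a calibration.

Model answer. The design borrows a response from one membrane setting for use in another, and the enzyme is active even without its analyte.

For such an enzyme, v ≈ (1 − f) × v_empty + f × v_loaded, where f is the fraction cycling with ligand bound. The slope against f is v_loaded − v_empty. Its sign can therefore change when the setting raises v_empty.

Here drug release increases f, and nanodiscs raise v_empty markedly. The equation alone cannot say whether v_empty overtakes v_loaded, but for topotecan in these discs it does. The signal should fall as drug accumulates. Someone expecting a rise could conclude that the gel retains its drug or sheds something that damages the protein.

Reconstitution thus reverses the effect of a transported substrate, probably because ABCG2 closes more slowly around topotecan. Predicting a flat response from an enzyme already at its limit would also be wrong, because the smaller estrone-3-sulfate stimulates the same discs.

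Calibrate with a topotecan series from zero to 50 µM on the actual sensor batch. Include 50 µM estrone-3-sulfate, a known inhibitor and medium from a drug-free gel. Since evidence for the reversal is limited, verify the downward curve with separately assembled discs before reading unknowns from it.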